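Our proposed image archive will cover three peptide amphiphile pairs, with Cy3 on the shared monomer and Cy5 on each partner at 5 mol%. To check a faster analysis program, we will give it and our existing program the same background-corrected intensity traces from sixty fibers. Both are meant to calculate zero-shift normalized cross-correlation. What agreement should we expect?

Reviewer's comment: Only one labeled version represents each monomer, and appendages can alter molecular interactions. A FLAG detection tag, for instance, can stop the enzyme ProcM from forming a ring in a peptide, possibly through its charge. Likewise, amphiphile correlations can change in mean and distribution when Cy3 and Cy5 trade places.

That may well happen in these samples, but it misleads only when scores are read as the mixing of undyed molecules. Your programs receive identical numbers, so any dye effect enters both calculations identically.

Expect agreement to within rounding error. Use the single assignment, subtract the two outputs fiber by fiber, and trace any larger discrepancy to the software.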